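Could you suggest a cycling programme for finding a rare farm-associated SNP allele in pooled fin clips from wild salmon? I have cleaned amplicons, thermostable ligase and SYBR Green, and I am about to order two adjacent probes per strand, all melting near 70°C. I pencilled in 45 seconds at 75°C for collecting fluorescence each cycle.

People usually allow a generous read, assuming melted probes cannot be joined. Yet false ligation appears to continue 5–10°C above predicted probe melting temperatures, and its products amplify. Ten unnecessary seconds can raise your detection and quantification limits about threefold.

Cut the read to your instrument's reliable minimum, trying 30 and 15 seconds. Before ordering, shorten one probe per strand to melt at 65–67°C. The evidence is narrow, so compare timings using standards and about 25 samples lacking the allele, looking for later background without added scatter.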